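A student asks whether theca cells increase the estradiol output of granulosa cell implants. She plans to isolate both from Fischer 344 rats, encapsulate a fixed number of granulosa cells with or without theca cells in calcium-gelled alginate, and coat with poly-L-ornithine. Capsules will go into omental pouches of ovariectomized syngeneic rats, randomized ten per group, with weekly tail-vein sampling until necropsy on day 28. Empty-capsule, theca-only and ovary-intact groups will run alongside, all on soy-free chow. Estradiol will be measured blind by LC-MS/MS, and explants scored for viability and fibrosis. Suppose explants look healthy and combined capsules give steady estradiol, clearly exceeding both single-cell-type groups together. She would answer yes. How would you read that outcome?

The combined capsules contain more cells than either single-cell-type implant, so I first wonder whether the extra estradiol is merely two contributions added together. The theca-only group addresses that, including any output from contaminating granulosa cells, and the combination clearly exceeds the sum. Adding two groups also counts the host's background twice, which makes the comparison slightly conservative.

Next I consider whether the hosts stimulate the implants equally. Ovariectomy raises FSH and LH, and a productive implant will partly suppress them. The combined capsules would therefore probably receive less stimulation, which works against the observed difference. Circulating estradiol also depends on clearance, and the omentum drains through the liver. That could lower systemic levels substantially, but all implants share the route, and these tiny amounts are unlikely to saturate hepatic metabolism. It would matter for comparing secretion with intact ovaries, which her conclusion does not require.

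Could the signal be something else? LC-MS/MS should distinguish estradiol from the other steroids theca cells produce, while the empty-capsule group reveals background from the host. Granulosa-only values may approach the quantification limit, but that would mainly blur the fold increase. Healthy explants make it unlikely that those controls simply died or were walled off.

Granulosa cells need androgen to make estradiol, and an ovariectomized rat supplies little. Theca cells may provide that substrate, support granulosa proliferation, or both. Any of these would be a real way of increasing output from an implant with a fixed starting number of granulosa cells. She is not claiming greater output per cell or restored cycling, so steady levels are no objection either.

I would read the outcome as she does and go ahead as planned. I am quite confident it would show that theca cells increase these implants' estradiol output over 28 days, with little risk that an artifact explains the difference.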